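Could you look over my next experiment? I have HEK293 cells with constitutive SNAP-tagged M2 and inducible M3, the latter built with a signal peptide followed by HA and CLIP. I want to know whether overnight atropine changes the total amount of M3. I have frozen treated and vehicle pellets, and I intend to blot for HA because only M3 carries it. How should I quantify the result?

Base the measurement on an anti-SNAP antiserum that cross-reacts with CLIP. With your tag arrangement, anti-HA may detect only the minor immature pool and miss mature, N-glycosylated M3, even in denatured samples. If atropine alters maturation, you could mistake that for a change in abundance.

First, prepare parental and uninduced controls, plus cells exposed to about 6 µM tunicamycin from the start of induction. Include cells expressing each receptor alone, because the antiserum also detects SNAP-M2, near 80 kDa, and you must rule out overlap.

Next, identify the M3 bands using that antiserum. Expect mature receptor around 110 kDa, with tunicamycin replacing it by the faster, non-N-glycosylated form.

Then compare atropine with vehicle using (mature M3 + immature M3) / loading signal, with all signals corrected for background. Report mature / (mature + immature) separately to reveal any shift in processing.

Finally, probe the same lysates with anti-HA. My concern rests on qualitative evidence from just one construct and one HA antibody, so yours may work. Rely on it only if it reproduces the M3 band pattern.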